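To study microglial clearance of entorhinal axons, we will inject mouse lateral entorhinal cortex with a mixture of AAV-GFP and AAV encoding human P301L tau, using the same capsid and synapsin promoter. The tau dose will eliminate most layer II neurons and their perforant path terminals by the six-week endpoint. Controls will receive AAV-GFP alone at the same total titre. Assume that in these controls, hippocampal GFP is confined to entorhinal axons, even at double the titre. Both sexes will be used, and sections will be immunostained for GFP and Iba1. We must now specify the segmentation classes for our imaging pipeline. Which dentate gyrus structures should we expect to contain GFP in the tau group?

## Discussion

I start with the anatomy. Lateral entorhinal layer II axons end in the outer molecular layer, so surviving fibres, swollen axons and detached fragments should carry GFP there. Microglia should contain some as engulfed material, and antibody staining can detect it after acid has quenched its fluorescence. Astrocytes also take up debris, so an Iba1-negative signal need not be axonal.

Can I assume that dentate neurons stay unlabelled? The controls argue against injection spillover and ordinary transsynaptic vector spread, even at higher titre. The synapsin promoter also makes expression within glia unlikely. But those controls have intact axons, whereas the tau group will have terminals disintegrating directly against granule cell dendrites. That could release GFP, and perhaps vector particles or genomes, to neighbouring cells. Transferred protein would probably give a faint signal, but any functional vector reaching a granule cell could give sustained expression, because synapsin is active there. Confinement in healthy tissue therefore does not establish confinement during degeneration.

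This matters for segmentation because granule cell dendrites run through the very layer being measured. If labelled, they could be scored as surviving perforant path axons, and microglial contacts with them as engagement with entorhinal material. With most of the original input gone, even a few labelled cells could account for much of the remaining signal.

I confidently expect GFP in residual axons, debris and microglial inclusions, with some probably in astrocytes. I also expect that some granule cells may be labelled, including their somata, dendrites and mossy fibres in the hilus. That is an inference I am less sure of, but it is plausible enough to need its own class. I would specify axons, free debris, microglial inclusions, granule cells with their processes, and other cell-associated GFP, and add MAP2 staining to separate dendrites from axons before training the pipeline.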